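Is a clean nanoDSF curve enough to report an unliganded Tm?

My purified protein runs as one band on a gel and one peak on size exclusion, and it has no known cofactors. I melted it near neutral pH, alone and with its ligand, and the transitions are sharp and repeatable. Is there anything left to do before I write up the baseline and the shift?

Such curves come from the protein plus whatever it collected from reagents and equipment. That can include zinc, which may stabilize even a non-metalloprotein while leaving the transition sharp.

Keep half your material untreated. Mix the remaining protein, buffer and ligand separately with buffer-equilibrated Chelex (about 50 mg/mL, one hour). Remove the resin, recheck pH and concentration, and melt both sets identically in triplicate. If treatment lowers Tm beyond scatter, suspect metal, and confirm with EDTA and metal add-back. Report the baseline and shift from treated samples, stating the treatment.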